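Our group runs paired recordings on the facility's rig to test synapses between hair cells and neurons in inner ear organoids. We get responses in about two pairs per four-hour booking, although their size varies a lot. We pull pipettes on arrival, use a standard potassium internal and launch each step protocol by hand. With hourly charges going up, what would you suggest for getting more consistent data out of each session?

I'd automate the protocol first. Launching steps by hand varies both recovery time and time since break-in, so vesicle depletion and calcium current rundown can look like differences between pairs. Start one saved sequence at a fixed time, say three minutes after break-in. Try ten 100 ms steps from −80 to −20 mV, 30 seconds apart, each with a test pulse, before any longer protocols.

Next, move preparation off the clock. Pull pipettes earlier that day and keep them covered, and arrive with solutions ready and organoids screened for hair cells with neurite contacts. Patch the neuron first so the hair cell dialyses for less time.

If you're testing glutamatergic transmission, use a caesium-based hair cell internal with about 10 mM TEA, 4 mM MgATP, 0.3 mM GTP and 0.5 to 1 mM EGTA. This improves voltage control and lets you relate responses to calcium entry. Keep potassium for current clamp or nonquantal transmission. Perforated patch is worth the wait only if rundown remains limiting.

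Keep temperature and organoid age consistent, and set exclusion limits beforehand, such as series resistance above 25 MΩ or changing over 20%. Count only sweeps where the unsubtracted hair cell trace still shows membrane capacity transients and voltage-gated currents, since a potassium-filled pipette that loses its seal can eject potassium onto a nearby terminal and mimic a graded response. Measure response charge and failure rate, and finish with 10 µM NBQX when possible. Two responding pairs per session is respectable, and some variation is real in developing synapses.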